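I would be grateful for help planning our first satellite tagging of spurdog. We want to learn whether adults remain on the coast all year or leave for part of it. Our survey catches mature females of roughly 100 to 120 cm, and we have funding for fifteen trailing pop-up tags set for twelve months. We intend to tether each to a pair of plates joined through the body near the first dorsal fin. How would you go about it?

Build your plan around getting the front wire through the cartilage at the foot of the first dorsal spine. The muscle behind it looks like the easier site, but wires can travel out of it, ending tracks a little past halfway through your year.

1. Before fieldwork, dissect a spurdog of your target size. Depth has not been standardised, so see for yourself how to cross the cartilage without striking the hard spine or vertebral column.
2. Assemble plastic plates of about 45 × 10 × 2 mm, 3 mm silicone pads and 0.8 mm stainless wire.
3. Align the front holes with the spine's base, and pass a hollow needle through the cartilage to the opposite flank. It should resist more than muscle does.
4. Insert a parallel needle through muscle one hole spacing back, bring the wires through and fix the plates.
5. Keep the 1 mm braided nylon loop only as long as fin clearance requires.
6. Separate shedding from recapture, faults and possible deaths when tracks stop early. This check matters because the supporting evidence is slim and does not extend to smaller sharks or longer deployments.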